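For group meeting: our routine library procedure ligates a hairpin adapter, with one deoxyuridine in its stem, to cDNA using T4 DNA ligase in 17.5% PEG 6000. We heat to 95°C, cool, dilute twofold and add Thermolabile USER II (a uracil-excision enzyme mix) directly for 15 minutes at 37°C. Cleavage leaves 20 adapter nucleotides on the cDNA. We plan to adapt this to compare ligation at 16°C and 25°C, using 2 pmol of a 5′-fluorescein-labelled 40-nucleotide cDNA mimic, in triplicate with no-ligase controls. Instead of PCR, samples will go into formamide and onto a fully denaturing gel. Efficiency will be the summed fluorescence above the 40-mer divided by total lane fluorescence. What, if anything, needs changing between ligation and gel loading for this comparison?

For this comparison to work, I need ligation to stop when intended, every ligated molecule to keep its label and run above the 40-mer, and nothing else to contribute much signal there.

Heating to 95°C kills the ligase, so the 37°C incubation cannot add ligation and blur the temperature difference. The ramp takes too little time to matter much.

USER is the step I am most tempted to trust from habit, since it goes into a crude mixture still containing 8.75% PEG, and cleavage could be incomplete. But cleaved product is 60 nucleotides, uncleaved product is longer, and both carry one fluorescein. Because I sum everything above the 40-mer, cleavage only moves signal within the numerator. The uracil is in the adapter, so cutting cannot return product to 40 nucleotides. The step is dispensable for this readout, but harmless.

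Could something else shift the label upward? Mimic merely annealed to adapter will separate on a fully denaturing gel, which also opens any uncleaved hairpin. Fluorescein blocks the mimic's 5′ end, preventing circularisation or self-joining, and adenylylated adapter is unlabelled. Slow-running impurities would appear in the no-ligase lanes.

That leaves loading without cleanup. An equal volume of formamide would bring PEG to about 4%. It is uncharged and the same in every sample, and although it might broaden bands, I only need to separate 40 nucleotides from 60 or more. A cleanup could recover those lengths unequally and bias the very ratio I want. Dilution is affordable too, as even a tenth of the sample contains 200 fmol of fluorescein, ample for a gel scanner, and dividing by the lane total cancels loading differences.

Nothing here should distort the comparison between 16°C and 25°C. I will keep the steps between ligation and loading as they are and run it as planned.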